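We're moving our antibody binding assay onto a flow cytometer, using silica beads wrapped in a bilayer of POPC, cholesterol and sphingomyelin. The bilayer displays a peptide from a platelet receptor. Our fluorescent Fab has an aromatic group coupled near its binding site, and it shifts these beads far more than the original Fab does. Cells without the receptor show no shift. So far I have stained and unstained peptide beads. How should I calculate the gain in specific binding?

The usual calculation subtracts unstained bead fluorescence and compares the two Fabs, but that counts any conjugate stuck to lipid as specific. Aromatic groups can draw a Fab onto bare membranes, and cholesterol makes this worse. Your negative cells probably escape because they have a glycocalyx. Your beads need a substitute for it.

1. **Build a coating series without peptide.** Include DSPE-PEG2000 at 0, 1, 2, 3, 4 and 5 mol%, dividing the remainder 2:2:1. The 3% mixture contains 38.8% POPC, 38.8% cholesterol and 19.4% sphingomyelin. Swap a trace of POPC for lipid dye so you can gate on single, membrane-covered beads.

2. **Stain with each Fab.** Use your working conditions, or start with 250 nM for 15 minutes. Record median fluorescence, subtract the unstained value and correct for differences in labeling.

3. **Fix the PEG level.** You want the least that makes the conjugate indistinguishable from the original Fab on these blank beads. Everything else depends on this, so redo it whenever the lipids change.

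4. **Put the target back.** Mix anchored peptide into the lipids in solvent at 1:250 before forming bilayers. Prepare matching beads with the key binding residues replaced by alanine.

5. **Verify specificity.** Run both Fabs on intact, mutant and blank beads, alongside receptor-positive and receptor-negative cells. Only samples with intact epitope should stain.

6. **Add a positive control.** Use epitope in PEGylated POPC, which may need 5 mol%. The original Fab can bind this while failing to reach the same peptide in a cholesterol-rich bilayer.

7. **Calculate the gain.** For each Fab, subtract the coated blank from the coated epitope signal, then divide the conjugate's value by the original's. If the original is undetectable, report both values without a ratio.

The percentages come from limited experience with vesicles, so trust your own bead titration, and confirm any affinity claim on cells.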